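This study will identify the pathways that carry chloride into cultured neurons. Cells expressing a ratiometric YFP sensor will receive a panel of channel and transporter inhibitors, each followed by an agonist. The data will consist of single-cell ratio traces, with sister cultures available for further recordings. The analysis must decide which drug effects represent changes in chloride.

Excluding every inhibitor-induced rise as acid quenching could discard real chloride entry. An inhibitor may depolarize neurons and increase influx through spared pathways, since 10 mV raises the passive equilibrium concentration by roughly half.

Each drug will therefore be applied alone, after a baseline in tetrodotoxin and matched vehicle, until the ratio stabilizes. Baseline shift, evoked peak above the new baseline, and recovery will be separate outcomes.

Classification will rest chiefly on a repeat in about 8 mM external chloride, with gluconate as the substitute, and on current-clamp recordings of drug, agonist and their combination. Rises abolished by substitution will be classed as probable influx. Persistent rises will be flagged for pH or optical interference. A pH indicator will check both classes, because substitution can shift pH.

Gramicidin recordings will establish whether voltage exceeds chloride reversal. A one-minute, 20 mM potassium challenge will provide supporting evidence only, as it also reduces KCC2 extrusion. Pathway assignments will require agreement among inhibitors. Because evidence for the causal link is limited, we will attribute a rise to depolarization only if voltage clamp prevents it.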